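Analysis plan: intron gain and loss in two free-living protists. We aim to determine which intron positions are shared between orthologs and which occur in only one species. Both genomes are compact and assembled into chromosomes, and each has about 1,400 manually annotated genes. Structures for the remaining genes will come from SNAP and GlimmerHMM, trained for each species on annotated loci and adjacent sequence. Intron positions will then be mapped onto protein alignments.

Standard practice is to give both programs one export with 1,000-base flanks, but this can sacrifice up to around ten points of SNAP's exon accuracy while doing GlimmerHMM no harm. Here, miscalled exons would masquerade as gained or lost introns. We will therefore fix flank length by program and species before comparing orthologs.

In each genome, annotated genes on one chromosome will form the test set, and the rest will be split into training and tuning sets. The same training genes will be exported with 250, 500 and 1,000 bases per side, with coordinates shifted to match. Both programs will learn from all three versions and predict across the chromosomes carrying tuning genes.

Selection will rest on exon sensitivity and specificity, requiring two exact boundaries, since whole-gene scores can stay flat while exon calls deteriorate. Predictions outside annotated start-to-stop spans will be ignored because they may be real genes.

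Support for any particular length is limited, and gaps of a point or two may be noise. We will confirm the rankings by resampling training genes, score the test set once, and only then map introns.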